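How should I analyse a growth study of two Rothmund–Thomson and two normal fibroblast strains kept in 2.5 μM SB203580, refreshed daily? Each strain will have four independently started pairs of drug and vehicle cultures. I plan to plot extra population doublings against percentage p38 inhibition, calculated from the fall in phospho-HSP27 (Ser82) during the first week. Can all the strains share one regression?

People will ask whether your replicates are merely repeat measurements, but independently started pairs answer that. Look instead at the horizontal axis, which assumes that a surrogate converts to enzyme activity identically in every group. If other enzymes contribute to the surrogate unequally, whole groups get displaced, and replication won't move them back.

Ser82 is phosphorylated by other kinases besides p38's effector MK2. Your patient strains could land near zero inhibition, making any growth benefit seem independent of p38.

Although the evidence is scant and the cause unresolved, Rothmund–Thomson fibroblasts can have p38 blocked with no loss of phospho-HSP27, while normal fibroblasts show a decrease. So drop that regression, and establish inhibition at the direct substrate. Blot young, cycling pairs for total MK2, resolving the doublet at 45–50 kDa. You may report upper/(upper + lower) intensity, though it has no validated cutoff. Classify cultures as inhibited when the upper band seen in vehicle disappears and the lower persists, then compare their paired growth gains strain by strain.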